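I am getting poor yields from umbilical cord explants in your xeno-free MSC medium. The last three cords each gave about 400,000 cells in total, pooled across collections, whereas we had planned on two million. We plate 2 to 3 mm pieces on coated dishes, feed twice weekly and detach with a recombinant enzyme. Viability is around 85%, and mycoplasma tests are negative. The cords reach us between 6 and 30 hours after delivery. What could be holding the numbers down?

My best bet is that too few pieces stay attached and produce cells, with transit time next. Scoring the proportion with outgrowth at days 10 to 14, and counting each collection separately, is the quickest way to separate the causes.

- If pieces float or only a few produce cells, improve contact. Remove the vessels, cut to 1 to 2 mm, blot, and place them jelly side down for 15 to 30 minutes before barely covering with medium. Leave undisturbed for about five days, and confirm the coating suits serum-free culture.
- If attached pieces start slowly, suspect transit. Ship in buffered saline or medium at 2 to 8°C and aim to plate within 24 hours, although similar yields from early and late cords would argue against this.
- If outgrowth is good but counts are low, check the dish after harvesting. Collect before colonies become crowded, rinse well, and dilute and spin out the enzyme promptly, since 85% viability is slightly low.
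- If only the first collection is good, and cells then clump around the pieces, the enzyme may be stripping the coating, which serum-free medium may not replace. This is uncertain for cord, so compare plain refeeding with recoating after each collection (for fibronectin, 10 µg/mL for 30 minutes), or replate the pieces on fresh coating.

On the next cord, weigh the tissue and compare your current method with these changes, adding one dish with 5% human platelet lysate. If only that dish thrives, send us your medium and coating lot numbers.

Meanwhile, 400,000 cells is under three doublings from your target. Reseeding at 3,000 to 5,000 cells/cm² should get you there in about a week.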